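When two mechanisms can produce one signal, a steady signal may conceal a change of mechanism. Fly memory neurons given the sodium channel NaChBac for several days almost stop spiking, yet their axonal calcium responses can look normal. Slow voltage changes probably admit the calcium instead. Counting spikes exposes what imaging misses.

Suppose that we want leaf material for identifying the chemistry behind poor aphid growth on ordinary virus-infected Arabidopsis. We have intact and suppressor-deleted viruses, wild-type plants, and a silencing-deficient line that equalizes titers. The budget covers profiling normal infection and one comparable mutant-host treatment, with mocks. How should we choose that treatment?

The choice rests on calling two conditions equivalent, and agreement in a downstream effect can arise from unrelated causes.

| Part | Neurons | Aphids |
|---|---|---|
| Alteration | Added channel | Silencing mutation |
| Shared signal | Calcium | Poor growth |
| Normal source | Spikes | Deterrence |
| Probable substitute | Slow depolarization | Toxicity |

Choosing by weight could send us after the wrong chemistry. Limited evidence suggests that, in the mutant host, intact virus becomes toxic and the deletion virus preserves deterrence.

Similar growth does not establish a comparable treatment, so choose by mechanism. For both viruses and mocks in both hosts, record phloem feeding electrically for 12 hours. Separately, grow nymphs for five days, then measure recovery on healthy wild-type plants against transferred mocks. Deterred aphids ingest less and recover, whereas poisoned ones keep ingesting and do not. Profile the treatment that behaves like intact virus in wild-type plants.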